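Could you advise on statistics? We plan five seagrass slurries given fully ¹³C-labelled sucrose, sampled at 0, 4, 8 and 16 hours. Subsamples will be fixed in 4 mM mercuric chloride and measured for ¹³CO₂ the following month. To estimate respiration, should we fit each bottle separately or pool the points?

Fit each bottle, but first consider whether a sample read a month late still represents its sampling hour. Anything left active keeps altering it. Platelets in citrated blood, for example, clump on a mixer despite the anticoagulant, so counts fall with delay.

Your microbes may likewise remain active, even at that mercury dose, and respire leftover sucrose. Inflated early points would lower your slopes, inflated late ones would raise them, and neither regression would fix it.

Freeze an unpoisoned 2 ml partner immediately at all four times, and measure its labelled sucrose by GC–MS. Multiply the loss since time zero by twelve. Exclude and report any vial whose excess ¹³C surpasses that by more than the combined measurement error, and fit what remains.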